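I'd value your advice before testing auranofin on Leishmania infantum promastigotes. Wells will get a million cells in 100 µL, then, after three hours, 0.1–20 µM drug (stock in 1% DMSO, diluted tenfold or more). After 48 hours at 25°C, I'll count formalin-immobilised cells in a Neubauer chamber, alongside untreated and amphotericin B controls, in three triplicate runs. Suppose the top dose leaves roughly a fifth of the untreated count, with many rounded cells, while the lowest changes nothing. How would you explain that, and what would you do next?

An 80% drop at the top dose and none at the bottom looks like dose-dependent inhibition. Could the DMSO be responsible, given that your controls are untreated? A 1% stock diluted at least tenfold leaves 0.1% at most, and promastigotes generally need roughly 1% or more before growth suffers noticeably. The solvent can't account for losing four-fifths of the count.

That leaves auranofin, which makes chemical sense. Its gold binds thiols and can inhibit trypanothione reductase, on which the parasite depends for peroxide defence. Rounding fits stressed or dying cells, although shape doesn't identify the target, and a lower count can reflect either arrested growth or death.

So I'd read this as real activity against promastigotes, with an IC50 between 0.1 and 20 µM. Fit a curve to each run and compare the potency with amphotericin B. Then wash and reculture treated cells to see whether they recover, and move on to amastigotes in macrophages, measuring host-cell toxicity alongside to get a selectivity index.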